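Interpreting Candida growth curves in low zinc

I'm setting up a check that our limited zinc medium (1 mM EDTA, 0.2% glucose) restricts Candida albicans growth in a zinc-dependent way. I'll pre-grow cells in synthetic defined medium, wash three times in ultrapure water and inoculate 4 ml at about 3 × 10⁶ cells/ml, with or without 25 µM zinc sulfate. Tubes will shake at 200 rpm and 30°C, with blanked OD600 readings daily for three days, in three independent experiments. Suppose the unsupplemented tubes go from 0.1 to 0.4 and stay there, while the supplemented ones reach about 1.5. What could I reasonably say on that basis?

You could say that this medium restricts C. albicans growth in a zinc-dependent way, and that 25 µM zinc sulfate relieves the restriction. Unsupplemented cultures rise about fourfold in OD600 and then stop, whereas supplemented cultures rise about fifteenfold, reaching nearly four times the final density.

Both sets of tubes share the inoculum, washing, EDTA, glucose and incubation, so added zinc accounts for the difference. The supplemented tubes also show that the medium has enough glucose and other nutrients to support growth well beyond 0.4. The initial rise without added zinc is expected, because cells carry internal stores from the preculture that washing does not remove. Those stores, together with any trace zinc available, can support about two doublings of biomass.

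Dead cells do scatter light, so the plateau could include some. That would matter if you were claiming that the starved cells remain alive for three days, but your question is whether they keep growing. Any dead cells counted in the 0.4 would mean that the living population is smaller still, which leaves the restriction intact. Nor could dead cells produce the rise to 1.5 without substantial growth first. You do not need a viability assay for this conclusion.

Report the curves with the variation across your three experiments, and state that growth plateaus at an OD600 of about 0.4 without added zinc and reaches about 1.5 with it.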